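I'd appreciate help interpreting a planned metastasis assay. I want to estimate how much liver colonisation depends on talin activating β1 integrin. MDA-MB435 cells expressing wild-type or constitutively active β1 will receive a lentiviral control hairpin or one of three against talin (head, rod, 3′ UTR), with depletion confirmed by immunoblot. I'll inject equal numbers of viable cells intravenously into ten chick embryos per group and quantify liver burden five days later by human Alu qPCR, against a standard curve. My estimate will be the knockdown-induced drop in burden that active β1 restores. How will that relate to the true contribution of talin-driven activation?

Let's start with what the assay needs. Alu qPCR relies on human cells in a host lacking Alu repeats, which we have. The rescue relies on active β1 bypassing talin's activation step.

Could knockdown instead remove the receptor? We would need a substantial fall in surface β1, with the mutant escaping it. Talin can influence trafficking, but its depletion generally changes integrin affinity far more than abundance, so this is unlikely to explain a rescue. Surface staining would confirm that.

Talin also links integrins to actin and activates β3. Losses through those routes should remain unrescued, so our subtraction largely excludes them. If active β1 needs that linkage to act, we will underestimate, although residual talin should preserve some of it.

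Finally, active β1 might raise burden regardless of talin. We can see that in its control-hairpin group, and account for it by normalising each line to its own control.

We should therefore get a reasonable, probably somewhat conservative, estimate of the contribution of talin-driven β1 activation. For example, if knockdown cuts burden by 70% with wild-type β1 and 15% with active β1, we attribute roughly 55% of colonisation to activation, provided the three hairpins agree.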